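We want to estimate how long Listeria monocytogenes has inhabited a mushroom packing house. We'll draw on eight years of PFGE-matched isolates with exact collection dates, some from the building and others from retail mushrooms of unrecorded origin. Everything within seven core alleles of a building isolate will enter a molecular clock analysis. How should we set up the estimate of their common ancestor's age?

Uncertain sampling dates trouble most clock studies, but yours are exact.

The earlier step matters more, where you select one population's descendants by resemblance. A relative that split off before the founder, and changed little, can resemble those descendants more than they resemble each other.

Your retail isolates may include such relatives from other packers. Admit one, and the ancestor you date is older than the building's own population, so you would tend to overstate its residence.

Define the clade before dating it, since neither seven alleles nor UPGMA reliably excludes a close outsider. Build a neighbor-joining tree from assembly-based or combined summary calls. Include known unrelated PFGE matches, and use a different pattern of the same sequence type as the root. Keep retail isolates only if they fall within the building's clade, and check that the unrelated ones don't. Confirm even the nearest matches with a bootstrapped maximum likelihood SNP tree, using a close, preferably closed reference and filtering out clusters of three or more variants within 1,000 bases. Fit the clock to that confirmed set.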